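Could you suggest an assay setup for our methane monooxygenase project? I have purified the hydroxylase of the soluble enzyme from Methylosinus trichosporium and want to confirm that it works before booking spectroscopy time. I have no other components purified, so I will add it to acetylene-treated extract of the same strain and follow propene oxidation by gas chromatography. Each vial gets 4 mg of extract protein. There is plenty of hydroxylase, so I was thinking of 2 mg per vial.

Your 2 mg is half the mass of the extract protein, yet that extract supplies all the reductase and coupling protein. Surplus hydroxylase can lower the total rate, probably by tying up those partners, so good enzyme could look dead.

Start near 0.1 mg per mg of extract protein, since even 0.25 can fail. Hold the extract at 4 mg and test 0, 0.1, 0.2, 0.4 and 0.8 mg. Subtract the zero-dose rate and judge activity where the response rises proportionally. The ratio rests on limited evidence from a related enzyme, so let your titration decide.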